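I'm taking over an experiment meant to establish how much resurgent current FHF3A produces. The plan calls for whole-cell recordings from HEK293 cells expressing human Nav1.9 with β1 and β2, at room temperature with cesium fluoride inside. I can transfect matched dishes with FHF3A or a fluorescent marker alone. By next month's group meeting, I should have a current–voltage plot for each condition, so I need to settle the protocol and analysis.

The detail that matters is that the channel is Nav1.9. Under these conditions, it develops a slow current on repolarization that lasts a second or more, even with no FHF. A-type FHFs add a separate resurgent hump that peaks within a few milliseconds and soon fades. If I simply take the biggest current beyond the tail, I could draw a convincing resurgence curve for my marker-only cells.

First, I'll hold at −120 mV, apply +30 mV for 20 ms, and return for a full second to levels from +10 to −100 mV. I also need each cell's peak transient at −30 mV.

Second, I'll subtract linear leak estimated where the channels are closed. Leak is already there during the hump, so removing it is correct.

Third, I'll lay normalized FHF3A traces over the marker-only traces and find the early feature that the controls lack. It should be clearest near −85 mV.

Fourth, I'll patch some control cells with 1 mM F4A, the N-terminal FHF peptide, in the pipette to confirm that I can detect resurgence. Navβ4 peptide at 200 µM won't induce it in Nav1.9.

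Fifth, I'll set one cursor at 4 ms to clear the tail and the other before the slow current gets going. The largest inward current between them, divided by the transient peak, is my resurgence value. The real peak may come before my first cursor. This is a reasonable timing, with no demonstrated advantage over alternatives, so I'll state it in the legend.

Last, I'll read the slow current after 990 ms. I mustn't subtract it, because it develops after the hump and I'd be shrinking my answer. Its voltage dependence suggests channels recovering and reopening where activation and availability overlap, although a distinct persistent mode could also explain it. Either way, I'll bring two plots to the meeting, one for the early hump and one for the sustained current.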